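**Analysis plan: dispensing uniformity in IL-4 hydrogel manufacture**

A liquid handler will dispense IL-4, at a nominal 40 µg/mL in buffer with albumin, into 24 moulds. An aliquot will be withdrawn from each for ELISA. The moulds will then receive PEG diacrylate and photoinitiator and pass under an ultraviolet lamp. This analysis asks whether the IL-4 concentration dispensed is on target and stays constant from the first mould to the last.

The ELISA readings will be interpreted directly as dispensed concentrations. Dilute IL-4 gives very little detectable release once it has been photocured into PEG diacrylate, which would matter if we were sampling liquid around finished gels. Our aliquots leave the moulds before polymer, initiator or light arrives. Neither radical damage nor retention in a network can affect them, so this question requires no curing controls or comparison of loading routes.

Aliquots will be diluted into the assay range in the kit's protein-containing diluent and run in duplicate, in randomised plate positions. A hand-pipetted sample of the same stock will pass through identical tubes and dilutions as a reference. We will fit a four-parameter logistic standard curve and multiply each interpolated value by its dilution factor.

We will report the mean as a percentage of both the nominal value and the reference, the coefficient of variation between moulds, and the slope of concentration against dispensing order with its confidence interval. If bias, variation and drift fall within our preset tolerances, we will accept the dispensing step.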